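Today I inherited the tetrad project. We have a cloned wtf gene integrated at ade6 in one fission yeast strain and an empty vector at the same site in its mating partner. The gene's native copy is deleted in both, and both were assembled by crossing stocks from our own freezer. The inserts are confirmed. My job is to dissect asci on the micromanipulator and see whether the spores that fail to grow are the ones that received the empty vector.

Dissection will show me which spores live, but it cannot tell me what protected them. These strains were built by crossing, and a paralog could have picked up part of this gene by conversion and become its antidote. If both parents carry that allele, I could get four healthy colonies per tetrad from a working driver.

Before touching the needle, I need a list of the paralogs most similar to the poison protein, with antidote-only genes at the top and near matches included. I will take DNA from these two very strains and Sanger-sequence each candidate and the insert from end to end, priming in unique flanks. Then I will compare the alleles with each other, the reference and the driver, watching for borrowed last-exon sequence, altered repeat numbers and C-terminal changes.

A match is only a lead, so I will delete any suspect from both parents and dissect the original and cleaned crosses side by side. If neither shows killing, I will try the integrated gene and empty vector in a divergent isolate before calling it inactive.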